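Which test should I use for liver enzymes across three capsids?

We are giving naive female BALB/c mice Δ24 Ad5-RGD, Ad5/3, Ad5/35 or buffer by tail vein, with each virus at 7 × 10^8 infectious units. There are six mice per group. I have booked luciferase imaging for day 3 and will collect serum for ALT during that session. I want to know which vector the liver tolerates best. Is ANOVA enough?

ANOVA is fine, but first add a bleed at about 12 hours for every group, including buffer. Incoming capsids can kill Kupffer cells, the liver's macrophages, and the accompanying enzyme rise may be gone by day 3. Keep your day 3 sample too, because it catches a separate, sometimes severe injury linked to viral gene expression.

Measure AST and LDH as well, since early ALT may look similar across capsids. LDH is a nonspecific indicator of Kupffer cell death, so confirm cell loss by flow cytometry at 12 hours if you can. Record particle doses, because matched infectious units can hide unequal capsid loads.

At each time, follow one-way ANOVA with Tukey's test between vectors or Dunnett's against buffer. Don't rank safety by luciferase signal. Set humane endpoints beforehand, watch for prostration or bluish extremities at 10–30 minutes, and follow weight and condition through 72 hours.

Labs' results are mixed, and evidence for the 12-hour timing is thin, so check yours with a vehicle-controlled pilot at 6, 12, 24, 48 and 72 hours.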